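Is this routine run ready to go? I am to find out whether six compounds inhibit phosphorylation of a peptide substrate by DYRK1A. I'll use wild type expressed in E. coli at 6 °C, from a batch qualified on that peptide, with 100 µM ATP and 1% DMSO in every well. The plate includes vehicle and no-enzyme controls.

Solvent effects would be most people's concern, but DMSO is matched throughout.

I do notice that the enzyme matures under conditions that slow its self-modification, which can leave later steps without their prerequisites. That is probably why cold-grown wild type gains no p-Ser97 with ATP. Following that site calls for cold-expressed Y319E or Y319D, the acidic Tyr321 versions being prone to aggregation.

My enzyme may well remain unphosphorylated at Ser97. To mislead me, though, that would have to remove the reaction I am measuring. I am asking only about the peptide, which this batch phosphorylates, and cold-expressed wild type and mutant should do that similarly anyway.

The plan is ready. I'll keep the wild type, subtract the no-enzyme background, fit each dilution series against vehicle, and report the values as inhibition of peptide phosphorylation.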